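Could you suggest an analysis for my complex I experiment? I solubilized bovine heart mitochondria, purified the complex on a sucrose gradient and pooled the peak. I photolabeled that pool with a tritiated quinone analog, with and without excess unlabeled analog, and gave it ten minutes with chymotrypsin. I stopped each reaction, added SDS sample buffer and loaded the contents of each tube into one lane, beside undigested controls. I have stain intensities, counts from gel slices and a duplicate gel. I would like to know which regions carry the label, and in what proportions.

You can quantify these lanes in the ordinary way. Label maps can become biased when a complex is cut first and fractionated afterward, because a labeled domain may detach in detergent and be left out of the collected peak. Your gradient came before digestion, and each entire digest went onto the gel. Any piece that detached was loaded with everything else, so you need no further gradients or correction for shedding.

I would proceed as follows.

1. Match bands between the lanes with and without competitor, and use the stain to confirm comparable loading and digestion.

2. Subtract background from the slice counts. For each band, subtract the counts with competitor from those without it, allowing for any loading difference. This is its competable signal.

3. Identify the bands from your duplicate gel by mass spectrometry or N-terminal sequencing. Complex I has many subunits, so size alone cannot distinguish a small intact subunit from a fragment of a large one.

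4. Divide each identified band's competable signal by the sum for all complex I bands. These are the proportions you want. Compare the sum with the undigested control as a routine recovery check, since very small peptides can run off a gel.

5. If you also want labeling per unit protein mass, calculate the label-to-stain ratio without competitor minus that ratio with competitor. Report it separately from the proportions.

6. Place labeled and unlabeled fragments on their subunits, grouping precursors with their products. Use unlabeled overlaps to narrow each candidate region, and mark any ends inferred from mobility as uncertain.

Describe the result as the distribution of crosslinked probe. Crosslinking efficiency varies with the local environment, so a larger share does not imply tighter binding, and labeled regions on different subunits may belong to a single pocket.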